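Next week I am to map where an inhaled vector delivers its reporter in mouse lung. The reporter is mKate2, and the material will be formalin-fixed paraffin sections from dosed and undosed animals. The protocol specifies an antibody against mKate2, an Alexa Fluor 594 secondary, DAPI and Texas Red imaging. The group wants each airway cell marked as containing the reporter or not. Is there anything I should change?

The usual approach is to call every red cell antibody-positive, and its weakness in lungs like these is that some red light needs no antibody. In mouse bronchial epithelium, mKate2 keeps fluorescing after formalin and paraffin, and Texas Red filters gather it together with Alexa Fluor 594. Were I staining for a mucin or an immune marker, reporter cells would inflate the result. I would then save this channel for the reporter and try Alexa Fluor 647 for the marker.

Here, though, the antibody recognizes mKate2 itself. A cell that shines through the protein's own fluorescence contains the reporter, and so does a cell that shines through specifically bound antibody. Either belongs on my map. Nobody is asking how much light the antibody contributes, so I have no need to separate the two.

That leaves an ordinary staining job.

1. I will dewax dosed and undosed sections together and rehydrate them through graded alcohols.

2. I will perform whatever retrieval the antibody requires, block, and apply the primary antibody. After washing, I will add the 594 secondary, wash again and mount with DAPI.

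3. I will photograph all sections with the same exposure and display settings.

4. I will set the positive threshold against fully stained, undosed lung, which shows both autofluorescence and nonspecific antibody binding. Red cells on a dosed slide without primary antibody would be expected from the reporter, so I will not treat them as background to subtract.

5. I will use the nuclei to identify airway cells, score each against the threshold, and record its position.

The map will show cells containing detectable reporter, whether or not they are still making it, which is what the group wants. Both sources of red point to those cells, so I am keeping Alexa Fluor 594 and running the protocol as written.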